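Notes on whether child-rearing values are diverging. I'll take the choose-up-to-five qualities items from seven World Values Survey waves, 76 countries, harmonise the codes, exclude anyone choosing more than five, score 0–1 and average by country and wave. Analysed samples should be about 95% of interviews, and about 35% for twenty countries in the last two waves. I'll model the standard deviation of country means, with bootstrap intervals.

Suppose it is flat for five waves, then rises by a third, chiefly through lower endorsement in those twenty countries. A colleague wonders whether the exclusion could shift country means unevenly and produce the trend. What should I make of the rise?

The figure that matters is 35% retention. Losing 5% of interviews can move a 0–1 mean by at most about 0.05, and usually much less. Losing 65% can move it a long way, and that loss falls in exactly the countries and waves that produce the rise.

The direction fits too. I am removing people for endorsing many qualities, so those left will endorse fewer. As a rough illustration, if the retained group picks a quality 40% of the time and the excluded group 65%, the full-sample mean is about 0.56 while I report 0.40. Shifts of that size in twenty countries could easily widen the standard deviation by a third. Bootstrapping would only put an interval around the biased estimate.

My colleague is right, and I can't read this rise as diverging values. So many overlong answers suggest that the five-choice limit wasn't enforced, or that the question was asked or coded differently. Simply restoring those respondents won't make the data comparable, since unlimited choice inflates endorsement.

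I'll check the questionnaires and tabulate the number of choices by country and wave. Then I'll recompute the trend with those twenty countries removed from every wave, and compare it with a full-sample version based on each quality's share of a respondent's choices. Unless the rise survives among comparably administered surveys, I'll report it as a probable artefact of administration and exclusion.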